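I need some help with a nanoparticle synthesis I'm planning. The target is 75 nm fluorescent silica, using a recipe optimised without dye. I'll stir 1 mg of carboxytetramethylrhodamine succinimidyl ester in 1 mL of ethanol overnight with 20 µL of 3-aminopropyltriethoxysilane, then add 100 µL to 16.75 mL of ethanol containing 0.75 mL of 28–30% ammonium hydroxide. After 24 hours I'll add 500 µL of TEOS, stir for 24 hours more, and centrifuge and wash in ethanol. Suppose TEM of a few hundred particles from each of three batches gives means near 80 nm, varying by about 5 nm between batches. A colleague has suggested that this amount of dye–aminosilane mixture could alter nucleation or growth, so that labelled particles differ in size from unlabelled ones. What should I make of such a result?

Your colleague's mechanism is possible, so it helps to check the amounts. The aliquot carries about 8.5 µmol of aminosilane and 0.2 µmol of dye, against 2.2 mmol of TEOS. The amine is a base, but it is negligible beside roughly 11 mmol of ammonia. The released N-hydroxysuccinimide is scarcer still, and the extra ethanol changes the volume by under 1%.

The more credible effect is that the aminosilane hydrolyses during its 24 hours in ammonia and forms oligomers that seed particles or reduce their negative charge. Seeding need not take much material, but at about 0.4 mol% of the silicon, with ammonia and water unchanged, I would expect a modest shift at most. Substantial seeding or destabilisation would show up as clearly different sizes, a second population or fused particles in your TEM images.

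I would read the result as a successful synthesis of approximately the intended size. The 5 nm offset matches your batch variation and is ordinary for Stöber preparations, so it gives no evidence that labelling changed the size. It cannot exclude a shift of a few nanometres, which would require parallel dye-free batches to resolve. Unless that precision matters, keep the recipe and report the measured 80 nm.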